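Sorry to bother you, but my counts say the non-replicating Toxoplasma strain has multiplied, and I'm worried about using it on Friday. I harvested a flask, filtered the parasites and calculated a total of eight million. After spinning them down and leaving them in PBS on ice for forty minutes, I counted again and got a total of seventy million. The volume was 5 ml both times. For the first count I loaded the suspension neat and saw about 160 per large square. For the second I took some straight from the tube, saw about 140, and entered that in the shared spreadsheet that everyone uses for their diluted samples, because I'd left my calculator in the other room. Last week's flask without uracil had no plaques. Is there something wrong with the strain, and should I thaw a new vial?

Your strain is almost certainly fine, and there's no need to thaw a new vial. The spreadsheet has very likely applied a tenfold dilution factor to your undiluted sample.

Your first count was 160 × 10,000 × 5 ml, which is eight million. The second was 140 × 10,000 × 5 ml, which is seven million, and multiplying that by ten gives exactly your seventy million. You actually recovered about 88%, which is normal after a spin. Toxoplasma also divides only inside host cells, so even wild type couldn't multiply in cold PBS, and your plaque-free flask is good evidence that the strain still needs uracil.

1. Click on the spreadsheet's result cell and look for the dilution factor. Set it to one in your own copy, so that nobody else's calculations change, and you should get seven million.

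2. Record the corrected concentration of 1.4 million per ml. Recalculate anything based on the spreadsheet figure, since it would have received a tenth of the intended parasites.

3. Go ahead on Friday with a fresh harvest, as parasites lose infectivity within hours outside cells.

It was a sensible thing to query. A clearly labelled dilution box on the shared sheet would spare the next person the same fright.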